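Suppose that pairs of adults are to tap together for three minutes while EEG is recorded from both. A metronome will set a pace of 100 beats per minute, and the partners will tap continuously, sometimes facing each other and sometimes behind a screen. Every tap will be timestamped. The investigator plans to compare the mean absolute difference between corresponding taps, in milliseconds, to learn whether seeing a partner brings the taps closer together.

The planned score suits the question. To judge any synchrony measure, ask whether participants can improve it without bringing their actions closer in time.

They can in games where partners answer a single go cue and win if their gap is below one eighth of their summed response times. Waiting enlarges that allowance, and simply reacting at full speed often wins as well. Results for those games differ among laboratories, so their users should check pilot response times and raw gaps before interpreting wins.

Here the tapping is continuous, the tempo is set, and the outcome is the raw gap itself. There is no go signal to race and no allowance that grows with delay. A 30 ms mismatch counts as 30 ms wherever it falls in the recording, so a speed penalty would have nothing to correct.

Match the partners' taps beat by beat, take each absolute time difference, and average within each pair and condition. Then compare the facing and screened conditions within pairs, as planned.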